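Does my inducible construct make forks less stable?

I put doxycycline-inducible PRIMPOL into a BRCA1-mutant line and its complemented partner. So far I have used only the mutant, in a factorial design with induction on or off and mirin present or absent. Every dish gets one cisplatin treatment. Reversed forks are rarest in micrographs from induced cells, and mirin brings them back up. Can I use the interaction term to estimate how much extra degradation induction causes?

That term tells you how induction changes the response to mirin. To call it degradation, you would need mirin to do nothing except preserve forks that had already reversed.

Your construct makes that assumption especially unsafe. PRIMPOL reprimes past lesions, leaving gaps and competing with reversal. Mirin reduces detectable gaps too, and may push those forks toward reversing. You could get the same rescue whether induction destroys reversed forks or stops them from arising, and all four arms of your design share that ambiguity.

Here is what I would do.

1. Look for DNA loss on fibers in your four conditions. Pulse IdU for 20 minutes, then CldU with cisplatin for 60 minutes, and measure the IdU portion of two-color tracts. Uninduced mutant cells are the positive control. Expect them to lose roughly 30% of tract length relative to a no-cisplatin dish, unless mirin is present.

2. Thaw the complemented partner and count reversed forks after cisplatin, with and without induction, leaving mirin out. Its forks are protected, so a decline points to reduced formation. Use independent replicates. These first two steps matter most.

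3. Score internal daughter-arm gaps in all your images, ignoring those at the junction, and confirm them by S1 nuclease shortening of fibers. If mirin lowers the gapped fraction, it is doing more than shielding regressed arms.

4. Check dependence on PRIMPOL by depleting it in induced mutant cells. If repriming was sparing their forks, degradation should return.

If induced cells have short tracts and low reversal, and mirin corrects both, degradation is supported. Full-length tracts, more gaps and less reversal in the partner support suppressed formation. Until you know, write "mirin-sensitive reversal frequency."

Bear in mind that fibers miss short resection and that few lines have been examined. Redirection is a hypothesis, and mirin might instead prevent gaps from enlarging.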